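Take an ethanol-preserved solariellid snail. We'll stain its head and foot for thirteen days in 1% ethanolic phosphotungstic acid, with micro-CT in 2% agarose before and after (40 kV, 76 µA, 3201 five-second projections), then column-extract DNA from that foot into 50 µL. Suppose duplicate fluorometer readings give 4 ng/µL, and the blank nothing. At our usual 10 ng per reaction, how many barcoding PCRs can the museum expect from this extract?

I start with 4 ng/µL in 50 µL, which is 200 ng, or twenty 10 ng portions. If those PCRs failed despite agreeing duplicates and a clean blank, what would I have missed? The fluorometer reports double-stranded DNA, but says little about its length or whether a polymerase can copy it.

Working backwards, I would first suspect the thirteen days in phosphotungstic acid, since acid can depurinate DNA and lead to strand breaks. However, the tissue is dehydrated in ethanol, which limits hydrolysis, and there is a large margin. Assuming a genome of roughly one to a few gigabases, 10 ng holds thousands of nuclear copies and probably far more mitochondrial ones. Even if only 1% of the templates spanned a 650 bp barcode intact, there would be plenty. Damage would have to be nearly complete, and I have no good reason to expect that here.

Could the scans do it? Each involves about 4.4 hours of exposure, which sounds severe. But even a generous rough allowance of a thousand grays would leave strand breaks typically kilobases or more apart, so most barcode-length stretches would survive.

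That leaves carried-over stain inhibiting the polymerase, which a blank without stained tissue would not reveal. Phosphotungstate binds proteins, but it breaks down at the mildly alkaline pH of a typical digestion, and the column washes should remove most soluble tungsten species. Using 2.5 µL of extract in a 25 µL reaction dilutes any remainder another tenfold, so I think inhibition is unlikely too.

I would tell the museum to expect twenty reactions' worth at 2.5 µL each, or about eighteen in practice after the fluorometer aliquots and pipetting losses. I would expect the stained, scanned material to amplify.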